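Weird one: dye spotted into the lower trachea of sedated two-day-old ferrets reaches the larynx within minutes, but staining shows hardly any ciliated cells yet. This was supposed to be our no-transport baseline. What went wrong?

Probably nothing went wrong with the animals or staining. Ferret tracheas are sparsely ciliated at birth, but that doesn't guarantee stationary dye. The explanations I'd consider, in order, are these:

- Breathing is driving it. Airways narrow on expiration, so air leaves faster than it enters and can push mucus toward the larynx, even in quietly breathing kits.
- The dye is spreading or riding on airway liquid, which happens easily in such a narrow tube. Switch to 20 to 50 nL of fluorescent microspheres, keep kits level, and measure the center of the deposit rather than first arrival.
- There are more working cilia than your staining sampled. Check an acetylated tubulin whole mount, including the membranous wall, alongside an older trachea.

The airflow effect may not hold in every setup, so compare sedated kits with littermates given beads immediately after euthanasia, level and at 37°C. Cilia keep beating after death, so transport that disappears implicates breathing. In that case, use freshly euthanized kits as your baseline and measure older animals the same way. Don't subtract the live newborn rate, because airflow probably adds little once cilia work.

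If movement persists, put dye and beads together on a freshly excised, opened trachea, kept level and humid at 37°C. Dye spreading past stationary beads indicates wicking or diffusion. If neither moves, suspect liquid flow in the intact animal. Steady bead movement toward the larynx suggests cilia, which high-speed video can confirm. For a true zero, use an explant with ciliary beating abolished, for example by freezing and thawing.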